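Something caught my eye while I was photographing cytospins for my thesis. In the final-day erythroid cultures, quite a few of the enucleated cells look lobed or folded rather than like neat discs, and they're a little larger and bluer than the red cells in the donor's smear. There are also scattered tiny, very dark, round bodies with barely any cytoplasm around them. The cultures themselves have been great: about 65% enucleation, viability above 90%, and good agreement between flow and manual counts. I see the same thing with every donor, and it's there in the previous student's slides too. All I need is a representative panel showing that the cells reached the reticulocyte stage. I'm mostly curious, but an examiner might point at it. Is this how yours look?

What you describe is just how cultured reticulocytes normally look, and nothing here suggests a problem. Newly enucleated cells are often lobed or folded because they haven't finished remodelling their membrane and cytoskeleton, and the cytospin exaggerates this. They are larger because they still have volume and membrane to shed, and bluer because they retain RNA. The donor's smear contains mostly mature red cells that finished that process in the circulation, and cytospins also spread cells more than smears do.

The tiny dark bodies are almost certainly pyrenocytes, the extruded nuclei wrapped in a thin rim of cytoplasm and membrane. Macrophages quickly eat them in the marrow, but in culture they accumulate, so you'd expect plenty at 65% enucleation.

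For the panel, choose a typical, well-spread field and mark a reticulocyte, a pyrenocyte and a remaining orthochromatic erythroblast. If you have caught a cell halfway through extrusion, it makes a lovely inset. Put the donor smear alongside at the same magnification, with scale bars, and quote your flow result.

The legend could read: "Final-day cultures contain polychromatic reticulocytes with the irregular outline typical of newly enucleated cells (arrows), extruded nuclei (arrowheads) and residual orthochromatic erythroblasts (asterisks)." State in the methods whether free nuclei were excluded from your enucleation counts, since that is a likely follow-up question.

If an examiner points at the shapes, explain that these are young reticulocytes, and that the biconcave disc comes with later maturation, which is inefficient in standard culture. A new methylene blue stain on fresh cells would show the reticulum directly if you happen to have a culture running, but your existing slides and flow data already support the claim.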